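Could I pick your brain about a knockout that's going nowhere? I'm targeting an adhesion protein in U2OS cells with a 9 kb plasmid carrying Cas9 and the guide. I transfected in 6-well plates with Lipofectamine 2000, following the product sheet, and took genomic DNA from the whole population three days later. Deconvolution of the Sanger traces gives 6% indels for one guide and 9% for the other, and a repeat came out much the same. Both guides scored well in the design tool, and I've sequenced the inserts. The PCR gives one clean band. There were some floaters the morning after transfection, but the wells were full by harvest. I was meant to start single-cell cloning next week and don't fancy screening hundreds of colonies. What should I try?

My best bet is that too few cells are getting the plasmid, so enrich for transfected cells before cloning. A 9 kb plasmid transfects less well than a small one, and untransfected cells can overgrow the rest. If only 15% took it up, 9% indels overall would mean that guide works well.

Check delivery at 48 hours using the plasmid's fluorescent marker, if it has one, or by staining for Cas9. Then sort the positives or, if it carries puromycin resistance, select from 24 hours for two to three days. Around 1 to 2 µg/mL is typical, but confirm that untransfected cells die. With no marker, cotransfect a GFP or puromycin plasmid as a tenth of the DNA. Repeat the Sanger analysis on that pool, aiming for at least 50% indels before screening 30 or so clones.

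If enriched cells still edit poorly, try two or three new guides. If delivery is the obstacle, electroporate Cas9 protein with synthetic guides, which usually works well in U2OS.

Because your target is an adhesion protein, knockouts might also detach. Floaters the next morning are too early for that and suggest lipid toxicity, but genotype any that appear later and clone on coated plates. Confirm clones by both sequencing and blot, since U2OS may carry extra alleles.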